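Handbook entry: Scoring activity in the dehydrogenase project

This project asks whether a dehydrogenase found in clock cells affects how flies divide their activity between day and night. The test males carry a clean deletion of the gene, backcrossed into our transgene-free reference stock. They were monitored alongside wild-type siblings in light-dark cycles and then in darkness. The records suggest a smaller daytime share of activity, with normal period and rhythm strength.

1. Check what the flies express. Driving even an unrelated protein with tim-Gal4 can shift day/night activity despite normal rhythms, so such experiments need unrelated-protein controls. These deletion flies make no driven protein, so their siblings are the right comparison.
2. Compute (D − N)/(D + N) from each fly's mean day and night counts, because this scales for overall activity.
3. Compare mutants with siblings separately for each lighting condition, because light itself affects movement.
4. Report a reproducible difference as the deletion's phenotype, since background and handling were matched.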